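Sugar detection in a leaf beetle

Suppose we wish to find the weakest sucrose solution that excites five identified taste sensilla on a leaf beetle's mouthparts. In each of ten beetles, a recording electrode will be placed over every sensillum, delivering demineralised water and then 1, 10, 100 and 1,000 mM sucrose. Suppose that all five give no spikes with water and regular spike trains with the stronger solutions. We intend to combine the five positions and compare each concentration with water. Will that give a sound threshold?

A tip recording collects spikes from whichever neurons respond to the solution, including any that respond to the water itself. This complicates pooling when some positions fire more to water than others. On the worker bumblebee galea, A-type sensilla 4–6 do so, and in practice sorting does not separate those spikes from the main sugar neuron's, so thresholds are taken from sensilla 1–3.

These beetle sensilla are all silent in water, leaving no background to confuse with sugar responses. Combine all five, fit beetle as a random effect, and report the lowest concentration that significantly exceeds water.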